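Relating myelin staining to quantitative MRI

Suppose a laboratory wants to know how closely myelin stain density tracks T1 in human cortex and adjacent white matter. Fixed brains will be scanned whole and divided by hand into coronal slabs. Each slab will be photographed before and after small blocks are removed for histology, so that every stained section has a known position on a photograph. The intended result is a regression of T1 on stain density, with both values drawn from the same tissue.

The regression depends on placing each slab correctly, because every section inherits its slab's position. A hand-cut face generally matches a curved surface through the MRI. If registration ends with an affine transformation or an in-plane warp, depth errors remain, and stained cortex may be paired with the T1 of neighboring white matter. The slab fit must therefore solve for depth and in-plane position together.

Begin with the intact slab's photograph. Delete its background, mask damage, and reduce it to grayscale at MRI resolution. With a bounded, gradient-free optimizer, minimize the summed Euclidean distance between eight-neighbor modality independent neighborhood descriptors.

Fitting has four stages. First, starting from a manual pose, run a coarse-to-fine rigid search across 20 mm of depth and a 30° range around each axis. Second, estimate a 3D affine transformation. Third, estimate in-plane displacements at about 32 evenly spaced control points. Fourth, and crucially, optimize all three displacement components simultaneously. Fitted depth shifts sometimes reach 6.5 mm, and the bounds should allow for more.

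Follow each stage by superimposing the photographic gray-white boundary on the resampled MRI. Examine both hemispheres and the midline, and check the Jacobian for implausible stretch. One bilateral fit is typically excellent. Where local disagreement persists, try two registrations, each using one hemisphere's 3D mask, and join them by a smooth weighted combination. Support for this is limited to a little visual assessment, so inspect the result again, especially at callosal and cingulate blocks spanning the midline. If it brings no improvement, examine the starting pose and displacement bounds.

Small stained sections need different handling. When refining them directly against MRI, use linear steps, because non-linear ones often exaggerate deformation where features are sparse.

Extract T1 for the regression through the completed three-dimensional slab fits once their contours agree.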